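An expectation formed on one material carries that material's makeup with it. Immune cells export much of their cholesterol to human serum through one transporter. Expect the same with mouse serum and you overstate its contribution severalfold, possibly because mouse serum offers fewer suitable receiving particles.

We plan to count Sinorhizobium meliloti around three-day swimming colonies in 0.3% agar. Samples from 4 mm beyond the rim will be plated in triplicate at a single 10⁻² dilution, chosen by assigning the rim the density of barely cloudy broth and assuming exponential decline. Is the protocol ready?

The dilution depends on a figure from another medium, so it assumes a resemblance nobody has checked. Broth stands where human serum stood, although here we suspect an underestimate, and uncountable drops.

Around swimming Bradyrhizobium, clear agar holds about 10⁷ CFU/ml at 4 mm and 10⁸ between colonies. Extrapolation can miss the outer count a hundredfold, probably through haze and cells swimming ahead. Sinorhizobium may differ, so run a pilot first.

1. Sample several measured distances, working inward, with an uninoculated plate as the blank.
2. Add 100 µl of agar to 900 µl of diluent. Vortex for 30 seconds, shake for 10 minutes, and vortex again.
3. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶.
4. Extend sampling outward until counts reach the detection limit, and choose routine dilutions from those results.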